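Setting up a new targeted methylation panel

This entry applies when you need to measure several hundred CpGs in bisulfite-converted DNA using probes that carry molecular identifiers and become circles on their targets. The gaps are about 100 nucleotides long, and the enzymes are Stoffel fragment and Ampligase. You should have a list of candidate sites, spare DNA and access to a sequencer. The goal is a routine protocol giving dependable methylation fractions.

A hasty setup takes its dNTP concentration from polymerase Km and treats a concentrated library as success. That library may be mostly empty or chimeric circles, because more dNTP can mean fewer inserts.

1. Design arms of about 28 nucleotides with low GC content and few CpGs. Swap out CpG-dense targets where possible, since they capture poorly.
2. Combine 100 ng of DNA with each probe at 25 pM. With 10 ng, few targets get adequate coverage.
3. Denature, then anneal the arms for one hour at 54 °C and another at 50 °C.
4. Add preheated mix to give 25 µL with **50 nM dNTPs**, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized. Nucleotides will not run out: demand (genome copies × targets × gap length) is about 2.5 fmol for 500 human targets, while even 5 nM provides 125 fmol.
5. **Fill for 16 hours at 50 °C.** Shorter or hotter incubations tend to give a smaller share of inserts.
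6. **Pilot the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C.** The optimum can move with temperature. Supporting evidence is thin and other labs' results are mixed, so this is your check. Repeat it for different enzymes, gaps or unconverted DNA.
7. Sequence the pilot, since concentration also counts empty circles. Sort reads into insert-containing, empty (under five bases between arms) and unrelated, and look for arms from different probes.
8. From the conditions with high insert fractions, pick the one covering the most targets, because a few probes can dominate the reads.
9. Collapse reads by molecular identifier to remove amplification duplicates, then verify methylation with an independent assay.
10. Plan for about half of an unbalanced panel to reach 20 reads, with some probes failing entirely. Consider multiplex amplicons if DNA is scarce or every marker matters.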